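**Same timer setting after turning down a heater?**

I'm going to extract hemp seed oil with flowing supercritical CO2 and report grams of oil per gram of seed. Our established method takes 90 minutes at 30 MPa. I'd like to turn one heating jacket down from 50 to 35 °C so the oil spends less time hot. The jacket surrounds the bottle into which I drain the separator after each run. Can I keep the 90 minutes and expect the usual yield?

**Best answer**

Yes, you can. Temperature matters to extraction yield when you change it where the solvent meets the plant material. For faradiol esters in marigold, cooling the extraction vessel at high ethanol content lowers the level at which yield plateaus, and running twice as long leaves a gap. Labs get differing results on this, including weak extractions that nearly catch up. That is why someone weakening the conditions inside the vessel should check the new cumulative yield curve before choosing a run time.

Your jacket is on the receiving bottle. By the time oil reaches it, that oil has already left the seed and been separated from the CO2 stream. The seed still experiences the same temperature, pressure, solvent composition and flow for the same length of time. Whether its yield is limited by release from the matrix or by slow diffusion, the bottle has no influence on either.

Set the jacket to 35 °C, leave the timer at 90 minutes, and weigh the oil as you normally do.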